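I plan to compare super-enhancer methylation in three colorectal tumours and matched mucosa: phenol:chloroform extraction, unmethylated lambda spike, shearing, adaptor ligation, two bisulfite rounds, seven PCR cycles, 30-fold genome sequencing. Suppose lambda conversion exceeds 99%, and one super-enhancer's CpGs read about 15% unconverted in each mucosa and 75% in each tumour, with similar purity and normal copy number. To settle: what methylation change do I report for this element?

The main chemical ambiguity is that bisulfite leaves both 5-methylcytosine and 5-hydroxymethylcytosine reading as C, and enhancers do carry the latter. To explain your result, though, hydroxymethylation would have to rise by about 60 percentage points in the tumours. It usually occupies only a small fraction of colonic CpGs and is typically depleted in colorectal cancer. If some of the mucosal 15% is hydroxymethylated, the true methylation gain would be slightly larger than it appears.

Handling could also create false calls. Residual protein or incomplete denaturation can shield cytosines from bisulfite, and clean lambda would not fully mimic that. However, phenol:chloroform removes protein well, sheared DNA denatures readily, and two rounds leave little room for failure on this scale. Near-complete conversion of non-CpG cytosines within the element would confirm it. Oxidised phenol and shearing mainly damage DNA without protecting cytosines, while end repair introduces unmethylated cytosines at fragment ends, a small bias that trimming removes. The adaptors need to be methylated, as is standard, or the library will fail.

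Finally, bisulfite preferentially breaks unmethylated, cytosine-rich fragments, and PCR can favour the methylated survivors. This may inflate absolute levels somewhat. But moving 15% to 75% would take a roughly 17-fold recovery bias specific to the tumours, which is implausible with identical processing and seven cycles. Your purity and copy number information also argues against those explanations.

I would report hypermethylation of this super-enhancer by about 60 percentage points, from 15% in mucosa to 75% in tumour, in all three pairs. State in the methods that bisulfite measures methylation and hydroxymethylation together and that these are bulk tissue values. You do not need oxidative bisulfite sequencing to support that conclusion.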